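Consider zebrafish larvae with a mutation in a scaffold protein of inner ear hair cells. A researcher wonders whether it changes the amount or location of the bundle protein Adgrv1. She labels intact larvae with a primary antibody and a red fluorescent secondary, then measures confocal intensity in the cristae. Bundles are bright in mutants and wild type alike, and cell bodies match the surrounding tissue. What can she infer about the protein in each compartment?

Each pixel records roughly I = B + gC, where B is background, C is local protein concentration and g is signal per unit protein. Detection requires gC to exceed the background noise, N.

Bundles concentrate protein, so they can pass this threshold despite impaired delivery. In her wild-type cell bodies, gC is below N. Any smaller mutant C also gives I ≈ B, so even complete loss is invisible.

She must therefore raise g. With washes between, she applies biotinylated secondary (1:250, overnight, 4°C), premixed avidin and biotinylated peroxidase (each 1:100, azide-free, 25 minutes), and fluorescent tyramide (1:50, about 20 minutes). Each enzyme deposits many fluorophores.

Three consequences follow. First, g now depends on development, so she tunes wild-type cell bodies above background but below plateau, then treats mutants identically. Second, B rises, requiring no-primary and Adgrv1-deficient controls. Third, linearity fails, so she reports only relative cell-body differences and keeps conjugated staining for bundles.

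Experimental backing is slim, so she should verify the gain by running both stains side by side.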